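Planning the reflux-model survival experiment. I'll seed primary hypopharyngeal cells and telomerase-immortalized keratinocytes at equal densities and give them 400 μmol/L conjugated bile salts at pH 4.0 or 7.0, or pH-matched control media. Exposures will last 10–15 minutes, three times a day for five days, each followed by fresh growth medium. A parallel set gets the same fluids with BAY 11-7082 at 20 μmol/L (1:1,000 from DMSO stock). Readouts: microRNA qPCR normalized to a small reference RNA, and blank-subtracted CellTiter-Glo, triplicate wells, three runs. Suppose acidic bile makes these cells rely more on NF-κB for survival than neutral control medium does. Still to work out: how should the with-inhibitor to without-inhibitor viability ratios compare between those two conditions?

The 1:1,000 dilution means that the inhibitor wells also receive 0.1% DMSO, which the comparison wells lack as written. Could fifteen doses of solvent cause a loss that gets credited to BAY 11-7082? Cultured cells, including primary epithelial cells, generally tolerate 0.1% continuously for days. Here, total contact is only 150–225 minutes over five days, with fresh medium after each pulse, so nothing accumulates. Any small general effect would also enter both ratios. To distort the comparison, DMSO would have to be substantially toxic specifically in acidic bile, and at this level it should add very little membrane stress to that of the acid and bile salts. Matching the solvent in the other wells is easy, but it should not change the prediction.

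For each cell type and run, average the blank-subtracted triplicates, then divide the luminescence with inhibitor by that without inhibitor in the same fluid. This accounts for the loss caused by acidic bile itself and leaves the proportional cost of adding the inhibitor.

If acidic bile increases reliance on NF-κB, blocking it should remove a larger fraction of the viable signal there. Purely as an illustration, 20,000/50,000 in acidic bile gives 0.4, while 80,000/100,000 in neutral control gives 0.8. The actual sizes must come from the three runs, compared as paired log ratios.

The expected result is a lower with-inhibitor to without-inhibitor ratio in acidic bile than in neutral control medium.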